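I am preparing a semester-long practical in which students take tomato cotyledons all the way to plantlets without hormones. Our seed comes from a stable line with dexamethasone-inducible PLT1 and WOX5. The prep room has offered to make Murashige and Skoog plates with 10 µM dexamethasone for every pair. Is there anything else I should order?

Ask for plates without dexamethasone, plus alginate and calcium chloride. Inducer across the plate would leave your students with many globular structures that never mature. Have them drop 10 µl portions of sterile 1.6% alginate into 1% calcium chloride, soak the beads in liquid medium for over an hour, then in medium with 10 µM dexamethasone. A bead on top of each cotyledon gives fewer embryos, but these can grow into plants off the inducer. Allow about eleven weeks for shoots, and rehearse first, because the success rate is not established.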